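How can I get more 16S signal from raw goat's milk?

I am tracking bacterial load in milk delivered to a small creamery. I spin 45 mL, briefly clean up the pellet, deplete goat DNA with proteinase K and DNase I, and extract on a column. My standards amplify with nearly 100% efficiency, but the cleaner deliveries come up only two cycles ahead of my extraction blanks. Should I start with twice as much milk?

Put EDTA into the milk before it ever enters the centrifuge. For your 45 mL, use 3 mL of 0.5 M EDTA at pH 8.0 plus 2 mL TE, which makes 30 mM. Mix, spin at 13,000 × g for 20 minutes at 4 °C, and confirm that the pellet has no clots before continuing.

Doubling the milk would also double the casein that packs around your cells. A quick EDTA treatment of that pellet is no substitute, even if you calculate that there is plenty of chelator. Leftover casein probably hampers proteinase K during depletion, although the mechanism is unsettled.

With raw cow's milk, expect early addition to lower Ct by roughly one and a half to two cycles relative to pellet treatment. The signal ratio is (1 + E)^ΔCt, where E is efficiency, so at your E of about 1 that means three- to fourfold.

That estimate has limited support and is unconfirmed for goats. Split one delivery into replicates, try both orders alongside blanks, and dilute the templates to check for inhibition. If you switch, don't read the jump as dirtier milk.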